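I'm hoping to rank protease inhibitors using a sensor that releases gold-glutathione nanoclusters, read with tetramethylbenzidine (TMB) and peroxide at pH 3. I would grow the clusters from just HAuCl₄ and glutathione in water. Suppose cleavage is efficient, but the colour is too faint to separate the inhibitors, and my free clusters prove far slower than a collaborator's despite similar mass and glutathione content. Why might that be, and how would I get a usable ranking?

Growth pH changes these clusters' activity while barely changing their mass or ligand content. Your mixture would be near pH 2, giving about thirtyfold slower TMB oxidation than growth at pH 10. The chemistry behind this is unresolved, but ask whether your collaborator adds base. Adjust a fresh synthesis to pH 10 with NaOH before heating, then attach your peptide. Finished sensors can gain less, around sixfold for thrombin, so check your separation between uninhibited and enzyme-free controls. Once that is clear, rank the inhibitors with the rebuilt sensor, still reading at pH 3.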